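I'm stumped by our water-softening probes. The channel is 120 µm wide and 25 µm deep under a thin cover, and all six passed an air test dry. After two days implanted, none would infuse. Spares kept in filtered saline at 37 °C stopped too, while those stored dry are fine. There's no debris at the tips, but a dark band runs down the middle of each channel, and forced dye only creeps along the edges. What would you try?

My best bet is that the cover has sagged and stuck to the channel floor. Water softens it, and a thin roof spanning 120 µm has only 25 µm to travel, or less if bonding flattened the channel. The dark band would be the contact area, with dye passing through the gaps left at the corners. The saline spares rule out tissue blockage and insertion damage as necessary causes.

To confirm it, compare wet and dry spares under a profilometer, or section one while it's still wet, since drying could distort it. A dip suggests collapse. A cover bowed or wrinkled along its length suggests that swelling is buckling it. If the roof is flat and the gap is open, suspect trapped air and reprime with degassed saline.

I'd try these changes in order.

1. Shorten the span to about 50 µm or less, though the limit depends on depth, cover thickness and wet stiffness. Use two or three parallel channels about 30 to 40 µm wide, or add a central rib or posts. Sag under pressure scales with span to the fourth power, so halving it helps about sixteenfold. Flow resistance will rise, so check your pump pressure.
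2. Thicken the cover or deepen the channel to 40 to 50 µm, measured in cross-section after bonding. Doubling the cover thickness gives about eight times its bending stiffness, at the cost of a stiffer probe. Solvent-cast poly(vinyl acetate)/cellulose nanocrystal channels can lose half their depth or more during soaking and thermal bonding. If that's your process, press the dried film on its mold at 90 °C for an hour before demolding to help it hold its shape. You'll still need the narrower span.
3. If swelling drives it, use a cover that takes up less water or matches the swelling of the base. A thin parylene lining is a fallback, though it needs testing for delamination.

For your existing dry probes, prime them before they soften and try a slight positive pressure during soaking. Avoid suction or letting a wet channel dry, since both pull the roof down. Forcing a stuck channel open risks bursting the bond.

Before implanting again, soak several widths in saline at 37 °C for at least a week, measuring flow at fixed pressure daily. Make that your acceptance test, because dry air testing misses this failure.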